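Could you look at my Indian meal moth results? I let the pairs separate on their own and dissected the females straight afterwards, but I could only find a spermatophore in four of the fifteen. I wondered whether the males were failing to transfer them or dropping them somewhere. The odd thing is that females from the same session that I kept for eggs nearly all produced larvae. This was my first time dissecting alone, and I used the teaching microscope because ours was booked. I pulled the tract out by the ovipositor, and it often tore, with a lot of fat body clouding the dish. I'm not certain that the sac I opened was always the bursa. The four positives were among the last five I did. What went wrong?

Most likely the spermatophores were there and you missed them. The other females produced larvae, so the males were transferring, and four positives in your last five suggests you were learning. Tearing probably left the bursa behind or lost it among fat body, and sometimes you may have opened another sac.

Next time, pin the female under saline, slit the abdomen lengthwise and expose the tract in place. Flush away fat with fresh saline and use your usual microscope with a dark background. The bursa has its own duct to the mating opening, separate from the egg passage, and feels firm when it holds a spermatophore.

Try five mated females beside a virgin, with a colleague confirming the first bursa. Only if intact bursae are repeatedly empty would I investigate the males.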